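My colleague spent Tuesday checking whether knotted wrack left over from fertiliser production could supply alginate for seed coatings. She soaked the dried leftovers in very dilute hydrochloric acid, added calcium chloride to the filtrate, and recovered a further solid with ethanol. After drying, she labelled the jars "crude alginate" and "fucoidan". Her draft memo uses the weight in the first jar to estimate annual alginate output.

Neither label is justified yet. Mild acid frees little alginate, so the first jar may contain mostly other material, with more fucose than mannuronic acid. Her forecast could be several times too high, even tenfold, although supporting evidence is limited. The second jar may hold alginate that calcium missed.

She should hydrolyse washed, dried portions of both beside a reference alginate, measure their sugars chromatographically, and relabel accordingly. Alginate mass equals washed dry mass × recovery-corrected mannuronic plus guluronic acid fraction × 0.907. Meanwhile, the memo should say "CaCl₂-precipitated solids, alginate content undetermined".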